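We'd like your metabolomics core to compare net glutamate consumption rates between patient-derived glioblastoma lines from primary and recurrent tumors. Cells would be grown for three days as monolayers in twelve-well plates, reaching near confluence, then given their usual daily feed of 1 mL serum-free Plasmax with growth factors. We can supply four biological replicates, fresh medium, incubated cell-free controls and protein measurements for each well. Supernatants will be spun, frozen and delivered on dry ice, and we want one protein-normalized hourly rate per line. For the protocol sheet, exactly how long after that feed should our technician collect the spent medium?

The conventional choice would be 24 hours, which matches your feeding schedule and usually gives a measurable change. Your cell-free controls cover evaporation and chemical changes in the medium, and protein normalization handles differences in biomass. Many glioblastoma cultures also release glutamate through cystine exchange, so running out of it would not normally be the first worry.

But what if your lines take it up avidly? Serum-free, patient-derived cells can retain astrocyte-like features, including high-affinity glutamate transport. Plasmax contains roughly 100 µM glutamate, so each well receives only about 100 nmol. If a nearly confluent well holds 0.1 to 0.2 mg of protein, an illustrative net uptake of 2 nmol per minute per mg would remove 12 to 24 nmol an hour. Most of the supply would then be gone within four to eight hours.

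In that case, fast and moderate consumers would both reach a low plateau long before collection. Dividing by 24 hours would give you little more than the glutamate supplied per unit protein, potentially erasing a real difference between primary and recurrent lines. Daily feeding would simply restart that cycle. I can't tell how fast your lines are, but their density and culture conditions make this a serious possibility. Reports of such rapid depletion are mixed across labs. Choosing a very short interval blindly has its own cost, because slow consumers might show no change beyond analytical noise.

I therefore can't justify an exact time until you run one small pilot. Collect separate wells of each line at 0.5, 1, 2, 4, 8 and 24 hours after feeding, at the intended density. Then enter on the sheet, for each line, the time at which glutamate has changed by about 20 to 30% and is still changing linearly. I would provisionally schedule the technician for two hours after the feed, with the pilot deciding the final entry.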